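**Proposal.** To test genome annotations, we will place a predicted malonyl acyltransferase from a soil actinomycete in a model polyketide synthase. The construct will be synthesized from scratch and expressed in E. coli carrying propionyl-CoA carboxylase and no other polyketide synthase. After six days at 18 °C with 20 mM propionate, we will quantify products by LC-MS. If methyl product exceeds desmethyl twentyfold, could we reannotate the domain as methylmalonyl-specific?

**Review.** Contamination by the unswapped parent is the usual objection, but a synthetic construct in a clean host disposes of it. My concern is that one input is fed while another is trusted to look after itself. When such an input runs low, the deficit is easily attributed to the thing under test. Pichia yeast in diluted salts can seem to express a protein poorly when it is actually being degraded, possibly because the nitrogen reserve has run out.

Your unattended input is malonyl-CoA, which is tightly regulated and drained by fatty acid synthesis. With propionate boosting methylmalonyl-CoA, a true malonyl domain can give exactly the excess you describe. You could overwrite a correct annotation.

That result would leave specificity undetermined. Please integrate matC and matB under lacUV5 to provide malonate uptake and activation, and feed 20 mM neutralized malonate with the propionate. Relieving the shortage can change the product ratio by two orders of magnitude. Include controls lacking the genes, the malonate and both, and report absolute titres. Question the annotation only if methyl product still dominates after a verified rise in malonyl-CoA.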